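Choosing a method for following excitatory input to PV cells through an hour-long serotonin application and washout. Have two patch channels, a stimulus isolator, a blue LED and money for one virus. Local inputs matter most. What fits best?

I would spend the virus on channelrhodopsin in local excitatory neurons and record light-evoked EPSCs in PV cells. That favours local inputs while requiring only one cell to survive the hour. Paired recordings often fail before washout, and electrical stimulation also recruits long-range axons.

Assuming cortex, inject about 100–200 nl of AAV-CaMKII-ChR2(H134R) with a fluorescent tag and wait three to four weeks. Check that expression stays local, without retrogradely labelled cells elsewhere. Identify PV cells with a reporter line if you have one, or by fast spiking followed by biocytin and PV staining. The promoter can leak into interneurons, so reject cells with a photocurrent that starts almost immediately with the light.

Hold cells near −70 mV with a potassium gluconate internal, and give two 1–2 ms flashes, 100 ms apart, every 20–30 seconds. Aim for short-latency EPSCs of 100–200 pA to limit recurrent activity. Record ten minutes of baseline, ten of serotonin at around 10 µM, and forty of washout. Make the serotonin fresh, protect it from light, and interleave vehicle recordings, because recovery can be incomplete and resemble rundown. Discard cells whose series resistance changes by more than 20%.

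The main catch is that serotonin can change how many pyramidal cells fire to each flash. Use your second channel to monitor one in cell-attached mode, and repeat a subset in 1 µM TTX with 100 µM 4-AP to test whether the effect persists with direct terminal activation. That condition alters release, so treat it as a qualitative check.

If expression is poor, use a small stimulating pipette 50–100 µm away and describe the input as mixed. If you need to make a claim about release probability, add a few connected pairs with a shorter application. Confirm a flat baseline in those first, since at some connections presynaptic dialysis can raise release for 20–30 minutes and mask an inhibition.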